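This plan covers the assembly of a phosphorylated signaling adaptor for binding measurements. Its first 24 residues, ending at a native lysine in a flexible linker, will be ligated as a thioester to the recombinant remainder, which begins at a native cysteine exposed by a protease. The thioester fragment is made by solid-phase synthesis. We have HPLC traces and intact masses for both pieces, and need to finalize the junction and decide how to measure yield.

Swapping the lysine for glycine would add a needless mutation. Gly is a sensible first choice before an Mxe GyrA intein, because Lys junctions can hydrolyze extensively during bacterial expression, although findings vary and need a pilot check. This thioester is synthetic and never spends time attached to an intein in a cell, so that loss cannot occur.

We will retain the lysine and ligate as usual, near 1 mM if solubility allows. Yield will be the fraction of recombinant partner converted, measured by HPLC, with product identity confirmed by mass.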